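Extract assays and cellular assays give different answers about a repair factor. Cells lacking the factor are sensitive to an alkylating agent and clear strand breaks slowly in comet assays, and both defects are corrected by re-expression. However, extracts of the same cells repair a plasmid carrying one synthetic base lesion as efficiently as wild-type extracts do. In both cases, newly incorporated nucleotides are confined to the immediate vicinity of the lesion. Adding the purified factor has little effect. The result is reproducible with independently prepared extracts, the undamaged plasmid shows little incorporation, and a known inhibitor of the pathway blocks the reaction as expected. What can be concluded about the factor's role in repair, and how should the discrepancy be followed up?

The factor promotes repair in cells, as the rescue shows, but is dispensable for this lesion on naked DNA under your extract conditions. My best bet is that it helps recruit or organize repair enzymes at breaks in chromatin, as PARP1, XRCC1 and ALC1 do. That remains a hypothesis, since extracts may also supply enough enzyme to hide a kinetic defect, and the synthetic lesion may not represent the relevant alkylation damage.

Start with an early time course at several limiting extract concentrations. Measure ligated product as well as incorporation, because normal short-patch synthesis can conceal a failure to seal the nick. Include NAD+ and an ATP regenerating system, since PARP-dependent effects can otherwise disappear.

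Next, compare naked and chromatinized versions of the same plasmid in wild-type, deficient and add-back extracts. A chromatin-specific defect corrected by purified factor would be strong evidence for a direct role. In parallel, try plasmid treated with the alkylating agent, and a substrate with a preformed break, to test lesion specificity and locate the affected step.

Your substrate may also barely engage long-patch repair, hiding a role there. Plasmids sealed by ligation are relaxed, which favors short patches in Xenopus egg extract, though the effect may be small in mammalian extracts. Check by comparing relaxed and gyrase-supercoiled plasmid, and try a less GC-rich sequence downstream of the lesion.

If the extracts still agree, return to cells and measure recruitment of XRCC1 after damage, comparing G1 with S phase cells. Alkaline comets also detect abasic sites, so slow recovery need not mean defective ligation. Rescue with catalytic or binding mutants would then identify which activity matters.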